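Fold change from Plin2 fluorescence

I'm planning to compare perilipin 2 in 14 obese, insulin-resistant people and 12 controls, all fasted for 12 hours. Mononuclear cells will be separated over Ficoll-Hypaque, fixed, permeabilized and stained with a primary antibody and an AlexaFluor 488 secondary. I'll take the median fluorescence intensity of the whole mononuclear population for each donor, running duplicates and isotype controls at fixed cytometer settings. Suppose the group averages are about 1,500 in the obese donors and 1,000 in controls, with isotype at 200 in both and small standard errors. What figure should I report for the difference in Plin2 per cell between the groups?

Let's start with what goes into each reading, which is Plin2 staining plus autofluorescence and nonspecific antibody binding. The isotype estimates that background at 200, so we have 1,300 of specific signal in the obese donors and 800 in controls. Dividing the raw values would give 1.5 and slightly understate the ratio. An isotype is an imperfect blank, but it is low and equal in both groups, and even a true background of 100 or 300 would only move our ratio between about 1.56 and 1.71.

We should also ask whether mixing cell types misleads us. Monocytes may carry much more Plin2 than lymphocytes, and because lymphocytes usually dominate this preparation, the median mostly reflects them. A change confined to a small, bright monocyte subset would barely move it, so that is an unlikely explanation for this shift. Altered cell proportions would also have to be large to move the median this far, which the existing scatter plots would show. The mixture limits what we can say about monocytes or total Plin2, but the median remains a fair description of the typical mononuclear cell.

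With fixed settings and the same staining, we can take corrected fluorescence as approximately proportional to Plin2. We should report (1,500 − 200)/(1,000 − 200), which is about 1.6-fold, or roughly 60% higher in the obese, insulin-resistant group. We would label it as isotype-corrected median Plin2 immunofluorescence per mononuclear cell, with a confidence interval calculated from the individual donors' corrected values.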